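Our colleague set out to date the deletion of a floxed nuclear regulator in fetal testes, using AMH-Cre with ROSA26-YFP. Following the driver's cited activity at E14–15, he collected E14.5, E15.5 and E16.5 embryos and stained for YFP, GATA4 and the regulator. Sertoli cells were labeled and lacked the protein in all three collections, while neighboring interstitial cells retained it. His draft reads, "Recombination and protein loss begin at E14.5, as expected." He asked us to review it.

That sentence could put onset two or more days late. His first sample was already fully labeled, so it supports only "by E14.5," and published dates are likewise upper bounds. AMH-Cre can label essentially all Sertoli cells by E12.5, with protein loss following about a day later. Other labs' findings vary, so he must check his colony.

He should add E11.5, sexed by PCR, plus E12.5 and E13.5. For each embryo, he should score the fraction of Sertoli cells with YFP and the fraction of those lacking protein, then report each transition as an interval. If E11.5 is labeled, he should sample earlier.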